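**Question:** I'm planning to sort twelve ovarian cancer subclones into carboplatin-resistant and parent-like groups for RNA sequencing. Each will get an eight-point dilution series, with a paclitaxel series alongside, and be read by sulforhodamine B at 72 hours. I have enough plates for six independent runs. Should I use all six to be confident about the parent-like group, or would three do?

**Best answer:** Consider first how a clone enters that group: by failing to differ before a fixed deadline. Repetition reduces noise, but a process that hasn't finished will be equally unfinished every time. Some mutant mice have a uterus that becomes receptive a day late. Injecting an implantation signal on the standard day makes them seem beyond rescue, however many you inject.

Your lagging process is probably the death of carboplatin-damaged cells, which can sit arrested and still take up stain. The parent then looks too much like its resistant subclones. Some of those would land in your parent-like group, blurring the expression differences you are paying to find.

I would spend the plates on three runs, each with a 72-hour and a 120-hour exposure. Resistance greater than tenfold at the later time can leave no trace at the earlier one. The evidence is limited to one line, but narrow intervals and paclitaxel shifts cannot show that yours is exempt. Seed lightly enough for five days of untreated growth, and add doses at the low end. For each duration, calculate subclone-to-parent IC50 ratios, with confidence intervals from the per-run log ratios. Label a subclone parent-like only if it matches at both times.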